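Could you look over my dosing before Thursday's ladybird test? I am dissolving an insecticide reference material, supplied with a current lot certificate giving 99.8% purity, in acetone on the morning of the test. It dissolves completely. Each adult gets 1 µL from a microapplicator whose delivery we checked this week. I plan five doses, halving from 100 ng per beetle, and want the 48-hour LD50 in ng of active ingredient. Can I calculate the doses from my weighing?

Yes, you can. Doses based on weighing become misleading when they rest on the label of a commercial formulation, whose true strength may differ enough to shift the whole response curve. Your starting material is a reference substance whose purity has already been measured and certified for that lot. There is no uncertain label figure to check, so follow your plan.

Weigh 10.02 mg and make it up to 100 mL with acetone. At 99.8% purity this gives 0.100 mg/mL, which is 100 ng/µL. Make four successive twofold dilutions to obtain 50, 25, 12.5 and 6.25 ng/µL. Keep the vials capped, because acetone evaporates quickly.

Assign beetles to groups at random, including a control that receives acetone alone. Apply the droplet to the same place on each animal, working from the control up to the strongest solution. The dose is simply concentration multiplied by droplet volume.

Score mortality at 48 hours, fit the curve as usual, and report the LD50 with its confidence interval, stating the certified purity and how you calculated the doses.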